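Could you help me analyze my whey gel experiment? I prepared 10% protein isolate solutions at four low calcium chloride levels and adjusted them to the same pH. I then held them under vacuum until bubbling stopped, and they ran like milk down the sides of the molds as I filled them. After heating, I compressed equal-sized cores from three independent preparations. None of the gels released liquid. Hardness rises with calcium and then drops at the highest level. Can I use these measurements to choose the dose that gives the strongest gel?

Yes, you can use an ordinary hardness comparison. Softness becomes misleading when calcium or acid weakly gels a suspension before the air has been removed. Bubbles then survive a brief spin and merge into voids on heating, making a sound network seem weak. Your solutions already contained calcium when you degassed them and were still freely flowing afterward, so the air could escape. You have no reason to add a separate investigation of trapped air.

Average the cores for each dose within each preparation, which gives you three independent values per dose. Plot those values against calcium level. Fit an analysis of variance with dose as the treatment and preparation as a block, and use Tukey intervals to compare doses. Choose the dose with the highest mean hardness, treating its neighbors as candidates too if the differences are uncertain.

Your matched pH and lack of expelled liquid also remove two other common explanations. If the final drop exceeds the uncertainty, report that the highest dose gives a softer gel under your heating conditions.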